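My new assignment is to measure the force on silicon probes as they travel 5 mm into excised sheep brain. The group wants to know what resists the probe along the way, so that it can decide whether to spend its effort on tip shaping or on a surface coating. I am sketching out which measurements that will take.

A force trace arises from cutting, deformation and shaft contact together, and my sensor will report only their sum. A rising slope won't tell me which to fix.

For polyimide going 1.5 mm into agarose, the pattern is established. Sharp, thin tips make straight cracks at steady force, while flat ends make cones and penetrate less at about ten times the load. I can't assume that for silicon deep in brain, especially as labs' findings disagree. Even sharp probes can see force grow about fivefold over 6 mm of agar, and lubricating silicon can lower the peak roughly eightfold.

So I need my own checks. I'll start with a sharp probe, as thin as buckling allows, and record several insertions and withdrawals at fresh sites at working depth and speed. I'll attempt DiI imaging, which may not work in opaque tissue, and trust it only if forces match undyed runs. A weak withdrawal pull won't exclude friction going in, so I'll include lubricated runs.

I'll recommend tip work if cones appear, and coating work if lubrication lowers the force.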